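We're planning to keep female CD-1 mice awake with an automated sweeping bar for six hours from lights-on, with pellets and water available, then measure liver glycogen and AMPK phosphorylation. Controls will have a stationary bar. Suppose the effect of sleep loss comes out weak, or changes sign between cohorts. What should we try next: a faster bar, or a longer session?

Either would intensify a treatment that has side effects on exercise and eating. When those drift apart, fuel stores change, whatever sleep itself is doing. Your liver readouts follow fuel closely, so a cohort that snacks could preserve glycogen while one that doesn't depletes it, and you might dismiss a real effect as noise.

With your strain and device, that's conjecture. Gently handled males can lose roughly 5% of their weight despite free food, but labs vary, and intake can be unaltered or more than double.

I'd therefore keep the settings and measure spillage-corrected intake, plus each mouse's weight at collection time on two baseline days and afterwards. If they eat more, match intake or remove pellets from both groups, without assuming that they've escaped a deficit. If they get lighter, pair-feeding can't settle it. Add stationary-bar mice fasted to the same loss, check that they sleep, and take all livers at the same hour without refeeding.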